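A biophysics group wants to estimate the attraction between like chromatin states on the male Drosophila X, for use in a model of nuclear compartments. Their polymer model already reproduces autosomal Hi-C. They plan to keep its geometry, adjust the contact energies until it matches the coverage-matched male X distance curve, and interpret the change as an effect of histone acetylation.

**What would bias the fitted energies?** They would absorb the effect of lost homolog pairing. An unpaired fibre apparently flexes more, flattening contact decay even with unchanged states and coverage.

**What should precede fitting?** Calibrate with tethered homologs, then separate the copies, remove the tethers and rerun at fixed energies. Deleting inter-copy contacts alone would wrongly steepen the curve. Only the remaining mismatch could justify new energies.

**How can they check this baseline?** Its support comes from simulation, so they should see whether measured inactive X chromatin flattens too.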